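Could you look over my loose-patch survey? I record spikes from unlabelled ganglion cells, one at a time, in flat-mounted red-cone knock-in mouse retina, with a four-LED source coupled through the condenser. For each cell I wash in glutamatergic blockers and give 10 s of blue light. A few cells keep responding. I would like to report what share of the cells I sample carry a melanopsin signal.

Your pipette reports only spikes, just as an array does. Blockers remove the drive that weak melanopsin currents probably need to affect firing, so you may be catching only a third of the candidates, probably mainly M1 cells.

Start each cell in drug-free, dark-adapted tissue. Mix two lights that excite each cone opsin equally but melanopsin very differently, both bright enough to saturate rods transiently. Alternate them for ten 10 s presentations apiece, with 80 s dark gaps. Score a positive when the melanopsin-rich light raises firing during the final 5 s or the next 10 s (t-test, p < 0.0025) with no comparable rise in the opening 0.5 s, which rods and cones dominate.

Then run your blocker test regardless of the outcome. Count a cell that succeeds in either, since few succeed in both. Call these cells putative, because the spectral result cannot establish that the signal is intrinsic.

Laboratories have had mixed success with this, so repeat the sequence in melanopsin-knockout tissue to learn your own false-positive rate.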